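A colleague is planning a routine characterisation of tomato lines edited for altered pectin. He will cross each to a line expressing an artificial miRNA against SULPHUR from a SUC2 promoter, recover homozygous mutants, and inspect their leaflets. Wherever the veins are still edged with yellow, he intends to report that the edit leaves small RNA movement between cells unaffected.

**Review.** Yellow edging would not justify that conclusion. The Arabidopsis pectin mutants *pmr5* and *pmr6* have reduced but unmistakable vein halos even though only about a third to a half of normal dye movement remains. This has not been established for tomato, but it is good reason to avoid a yes-or-no halo score.

I would begin by expressing the miRNA from ATML1, verifying that the promoter is confined to the epidermis in tomato and that a single-locus line bleaches across the blade. Colour then depends on delivery into the mesophyll. He should cross that same insertion into each edited line and compare the chlorotic fraction of leaf area with the parent's, counting partial regreening as a lead.

If a greener line contains less miRNA, he should calculate its mesophyll/epidermis miRNA ratio before dismissing it. A value below the parent's points towards a transport problem. Carboxyfluorescein movement through matched leaflets would give an independent check.

I recommend building the epidermal reporter before making the crosses.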